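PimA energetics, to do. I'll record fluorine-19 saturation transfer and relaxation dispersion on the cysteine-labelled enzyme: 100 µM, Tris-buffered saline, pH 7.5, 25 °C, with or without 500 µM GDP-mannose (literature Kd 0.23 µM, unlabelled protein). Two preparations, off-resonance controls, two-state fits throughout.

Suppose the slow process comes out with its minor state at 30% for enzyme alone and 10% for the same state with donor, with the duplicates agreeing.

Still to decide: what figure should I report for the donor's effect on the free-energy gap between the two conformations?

Let's check what turning populations into energies requires. The method assumes one chemical species moving between two conformations at equilibrium. Our enzyme alone fits that description, but with donor we need essentially all of it bound, or the exchange could partly reflect binding and release.

We have 500 µM donor and 100 µM enzyme, leaving about 400 µM free. With a Kd of 0.23 µM, occupancy is about 99.94%. The free enzyme is then more than a hundredfold too scarce to explain a 10% state. That Kd belongs to unlabelled protein, but even a tenfold loss of affinity leaves 99.4% bound. We would need roughly a hundredfold loss to reach 5% free, and even that would move our result by only about 0.4 kJ/mol. Nothing here suggests such a loss.

We also need the donor to last through acquisition. There is no acceptor lipid to support turnover, and background hydrolysis would have to consume much of the 400 µM surplus to matter. Comparing spectra before and after is a sufficient check.

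So we can use the populations directly, with RT at 2.48 kJ/mol. Without donor, the minor state lies RT ln(70/30), or 2.1 kJ/mol, above the major state. With donor, it lies RT ln(90/10), or 5.4 kJ/mol, above it. We should report that GDP-mannose widens the gap by about 3.3 kJ/mol (0.8 kcal/mol) in favour of the major conformation, for the labelled enzyme at 25 °C. That corresponds to roughly 3.9-fold tighter binding to that conformation.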